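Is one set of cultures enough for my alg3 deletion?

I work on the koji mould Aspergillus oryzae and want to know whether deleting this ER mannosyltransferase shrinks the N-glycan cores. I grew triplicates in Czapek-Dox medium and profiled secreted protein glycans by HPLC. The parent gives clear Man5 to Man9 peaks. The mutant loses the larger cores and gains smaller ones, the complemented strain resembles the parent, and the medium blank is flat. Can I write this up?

Yes, the straightforward reading is right: the gene is required for the normal core profile.

Extra growth conditions matter when the parent might never make the glycan of interest in your medium. That happens with Och1-dependent glycans in Aspergillus fumigatus, which are undetectable in minimal medium and so leave the mutant with nothing to lose. You are asking about cores, and your parent plainly makes them in Czapek-Dox. Repeating the work in rich broth or building a constitutive strain is unnecessary for that claim.

Finish the analysis in the ordinary way. Align your traces with Man5GlcNAc2 to Man9GlcNAc2 standards, adding smaller standards for the new peaks. Divide each peak area by the total glycan area and report the variation among replicates. List as gene-dependent the parental peaks that are missing from mutant and blank and return on complementation.

Before naming structures, use mass spectrometry and mannosidase digestion, because different isomers can elute together. Then state the medium in your methods and write it up.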